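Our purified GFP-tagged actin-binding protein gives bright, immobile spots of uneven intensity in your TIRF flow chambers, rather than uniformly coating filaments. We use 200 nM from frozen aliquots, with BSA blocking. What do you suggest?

I'd suspect aggregates from freezing and thawing. Spin a thawed aliquot at about 100,000 g for 15 minutes at 4°C, remeasure the supernatant's concentration, and try 10 to 50 nM.

Run a chamber without actin alongside, comparing spun and unspun protein. If spinning removes the spots, it was aggregates. If they persist, the protein is probably sticking to the glass, so add a block with 1 mg/mL kappa-casein or switch to PEG-silane coverslips. Spots found only on labelled filaments could be real cooperative binding. Check that your filaments are there, and try omitting phalloidin, which blocks some binders.

If aggregates return, raise the salt to 100 to 150 mM KCl if binding tolerates it, or gel filter the protein and use it fresh. Snap freeze future preps in single-use aliquots with 10% glycerol.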